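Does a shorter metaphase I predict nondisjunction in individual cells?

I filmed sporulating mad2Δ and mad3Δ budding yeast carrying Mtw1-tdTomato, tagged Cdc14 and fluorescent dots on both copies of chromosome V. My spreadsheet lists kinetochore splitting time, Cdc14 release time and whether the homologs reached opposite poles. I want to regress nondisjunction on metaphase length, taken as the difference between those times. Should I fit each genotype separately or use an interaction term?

Best answer: In mad2Δ meiosis, Cdc14 often leaves the nucleolus before the kinetochores split. The same happens in mad1Δ, whereas mad3Δ keeps the normal order. Your predictor therefore means different things in your two strains, and either model could show a spurious genotype difference.

Plot your existing differences first. Negative values reveal reversed cells. Deleting them would remove the affected mutants, and setting them to zero would not recover their metaphase lengths.

Instead, film strains with Rec8 tagged in its own channel. Calculate metaphase from kinetochore splitting to the first sharp, lasting fall in bulk Rec8. Some stays near centromeres until meiosis II, so don't wait for it all to go. Confirm in both genotypes that the fall accompanies poleward movement. If tagging Rec8 is impossible, use the start of sustained spindle elongation, validated against Rec8 in a companion strain.

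Keep the time from kinetochore reclustering to splitting as a separate variable. It grows in mad2Δ, so total duration could conceal a brief metaphase. Then fit your regression with the interaction term.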